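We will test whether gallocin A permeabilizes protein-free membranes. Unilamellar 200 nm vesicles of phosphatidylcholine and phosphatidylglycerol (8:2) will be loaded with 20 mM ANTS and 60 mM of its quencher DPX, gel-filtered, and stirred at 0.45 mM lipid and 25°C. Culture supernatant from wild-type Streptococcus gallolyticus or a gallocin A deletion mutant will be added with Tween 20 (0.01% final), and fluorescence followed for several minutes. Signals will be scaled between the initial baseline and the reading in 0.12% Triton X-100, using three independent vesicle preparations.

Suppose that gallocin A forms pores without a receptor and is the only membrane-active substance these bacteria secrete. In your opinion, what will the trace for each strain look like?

The expected result is a rise in fluorescence with wild-type supernatant only. Pores let ANTS and DPX escape into the much larger outside volume, where dilution relieves the quenching.

Could the Tween 20 open the vesicles by itself? At 0.01% it is roughly 80 μM, near its critical micelle concentration, against 450 μM lipid. That is less than one detergent molecule per five lipids, and only part of it will enter the bilayer, well short of what is needed to dissolve the vesicles. To hide the difference between strains, it would have to release most of the dye within minutes. A slight leak is the most that is likely, and since both supernatants receive the same dose, it could not create a signal peculiar to the wild type.

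The expectation therefore holds. The wild-type trace should climb promptly, over seconds to minutes, towards a plateau whose fraction of the Triton value depends on the gallocin dose. The mutant trace should stay at or near baseline until Triton takes it to 100%.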